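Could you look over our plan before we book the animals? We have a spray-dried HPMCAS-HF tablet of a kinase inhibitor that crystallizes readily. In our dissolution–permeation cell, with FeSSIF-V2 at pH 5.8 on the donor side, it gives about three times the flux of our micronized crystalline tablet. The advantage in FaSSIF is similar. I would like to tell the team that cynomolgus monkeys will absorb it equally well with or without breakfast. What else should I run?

Run more acidic donor media before you tell them that. A fed cynomolgus intestine is reported to lie at about pH 5–6, and your flux comes from near the top of that range. Toward the bottom, HPMCAS-HF barely dissolves, and the drug can crystallize inside the wet polymer during the hours a meal takes to pass. Adding a membrane does not reveal this unless you also change the donor pH.

1. Make FeSSIF-V2 at pH 5.0, 5.5, 5.8 and 6.0, with the composition otherwise fixed. This is the essential change. Run each separately in triplicate, keeping FaSSIF and the micronized tablet as comparators.
2. Determine crystalline solubility, Cs, in every medium. Load at least about twice Cs, measure dissolved donor concentration, C, alongside flux, and calculate S = C/Cs.
3. Follow finished tablets for about five hours at 75 rpm, using a paddle vessel if your cell cannot hold them. Stirring at 150 rpm can conceal gelling and slow disintegration.
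4. In another run, put tablets through gastric medium first. An hour can be enough to start crystallization.
5. Check the donor solids by powder X-ray diffraction or microscopy. Amorphous drug may simply be releasing late, but you cannot count on higher pH downstream to rescue crystals.
6. If S stays around 1 or lower at pH 5.0–5.5 while the micronized tablet is unaffected by pH, tell the team that breakfast may reduce AUC and Cmax and give a much later, more variable Tmax. Crystals strengthen that warning. Supersaturation in all four media lowers the risk.
7. Book a fed/fasted crossover with both tablets, sampling to 48 hours and including points between 8 and 24 hours. A delay far exceeding the micronized tablet's implicates the formulation.

The animal evidence behind this is slim, and the pH explanation is unconfirmed, so let the crossover establish the size of any effect.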